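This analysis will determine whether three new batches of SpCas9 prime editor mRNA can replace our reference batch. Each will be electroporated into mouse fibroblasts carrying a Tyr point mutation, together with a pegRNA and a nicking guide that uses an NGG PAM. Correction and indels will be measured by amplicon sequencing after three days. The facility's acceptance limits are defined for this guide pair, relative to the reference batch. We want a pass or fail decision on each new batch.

The existing guide pair will be used throughout. When the task is to choose guides for an edit, searching only NGG can miss a useful edit-matching (PE3b) nicking guide with an NAG PAM, and both PAMs should be searched. Here the acceptance limits belong to one specified pair, and the question concerns the mRNA. A different guide, even a better one, would make those limits inapplicable.

1. Record the acceptance limits for correction and indels before starting. Measure the concentration and integrity of all four mRNA batches by the same methods.

2. On each of three days, divide one cell suspension among the three new batches, the reference and an untreated control. Keep the cell number, mRNA mass, guide lots, guide amounts and pulse settings identical, and randomize the order of electroporation.

3. Harvest every sample three days after treatment. Amplify the target with the same primers, and sequence all libraries together.

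4. Calculate correction as the percentage of aligned reads carrying the intended edit without an indel. Calculate indels as the percentage with an insertion or deletion in a fixed window covering both nicks. Subtract the untreated background from each.

5. Divide each new batch's correction by that of the same day's reference, and take the difference between their indel percentages. Report the three daily values and their mean for both measures.

6. Repeat any day on which the reference or untreated control fails the facility's usual run checks, including all batches in the repeat.

A batch that meets both acceptance limits with the established guides will be released, and a batch that misses either will be held back.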